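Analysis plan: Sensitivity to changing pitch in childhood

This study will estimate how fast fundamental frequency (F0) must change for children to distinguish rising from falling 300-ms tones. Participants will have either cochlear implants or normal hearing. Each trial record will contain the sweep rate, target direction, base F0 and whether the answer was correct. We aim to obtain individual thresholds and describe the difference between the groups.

Thresholds will come from odd-one-out trials: a reference, followed in random order by its duplicate and its reversal. All three will span base to base × 2^(rate × duration), with base roved over 100–150 Hz between trials. Single up/down judgments are unsuitable because listeners answer partly by height despite roving, and can label steep falls "up".

Rates will double from 0.17 to 11 octaves/s before individual adjustment. We provisionally expect thresholds near 2.5 with implants and 0.5 without. Evidence is sparse, so we will verify that each transition is bracketed.

We will first plot accuracy by direction against base and rate. Opposed base slopes or deteriorating steep falls will flag height-driven responses.

Each direction will receive a trial-weighted Weibull fit over log rate, with Gaussian priors of 50 ± 10% (floor) and 0 ± 30% (lapses). Threshold will be where d′ = z(P_rising) + z(P_falling) reaches 0.77, z being the inverse normal and P fitted accuracy. Both choices accommodate children's low plateaus. We will compare log thresholds between groups and count noncrossing curves separately as unmeasurable.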